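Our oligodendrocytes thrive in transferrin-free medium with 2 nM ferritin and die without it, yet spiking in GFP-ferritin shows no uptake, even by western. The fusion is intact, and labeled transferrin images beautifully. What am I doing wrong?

Probably nothing. My bet is that the cells take up very little ferritin and promptly digest it. Each cage can carry a thousand or more iron atoms, so undetectable amounts of protein may be enough to feed them. Transferrin carries two, recycles intact, and is usually imaged at around 300 nM.

I'd consider these causes, in order:

- The signal is small and short-lived, because there is little GFP per iron atom, and lysosomes quench and then degrade it. Try 20 to 50 nM fusion for four to six hours, with and without 100 nM bafilomycin A1. Image and blot, looking for free GFP too. Signal that appears with inhibitor points to turnover.
- Unlabeled ferritin is competing with your spike. Wash it out and leave it out during the pulse.
- The fusion is intact but binds poorly. GFP may obstruct binding or assembly, and oligodendrocytes prefer H-ferritin. Check the subunit, confirm cages by native gel, and if necessary coassemble with excess untagged H chain.

Run a dilution series of fusion on the blot to learn your detection limit, and include a 4°C control for surface binding. Make iron delivery your main readout: test whether the fusion, comparably iron-loaded, supports survival alone and lowers transferrin receptor mRNA in iron-starved cells. Run untagged ferritin, apoferritin and matched free iron alongside. Rescue by loaded ferritin only is good evidence of delivery, though it doesn't prove endocytosis.

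If it stays invisible, label the ferritin that already keeps them alive with Alexa Fluor 647, which tolerates acid and proteolysis, and confirm specificity with excess unlabeled ferritin.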